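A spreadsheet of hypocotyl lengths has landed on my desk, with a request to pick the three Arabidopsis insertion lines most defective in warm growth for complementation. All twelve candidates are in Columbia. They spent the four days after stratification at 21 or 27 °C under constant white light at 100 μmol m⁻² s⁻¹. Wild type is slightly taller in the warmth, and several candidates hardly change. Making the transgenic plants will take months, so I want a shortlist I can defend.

Any ranking depends on wild type having a substantial response to lose. With this combination of bright light, no night and immediate warming, CRY1 holds its increase to roughly a fifth. Dividing by such a small response magnifies noise, so I need a new assay before choosing.

First, I will settle intensity, schedule and day length together. In continuous light or long days, I can warm from germination at about 10. Alternatively, I can stay at 100, keep everything at 21 °C for four days, and transfer half to 27 °C for four more. I prefer the transfer, which should make warm wild type three to four times as long as cool controls. Bright short days could work without pre-growth, though I would compare day lengths here first. If the question narrows to phytochrome signaling, four days of red light at 10 avoids cryptochrome interference.

Next, I will pilot wild type and cry1 at several intensities. The guidance comes from limited evidence, and 10 is no proven optimum. A weak wild type beside a strongly responding cry1 means the response is still masked. In dim light or after transfer, cry1 may give the smaller percentage, which would not prove that CRY1 promotes warm signaling.

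Then I will rerun the candidates with at least 30 seedlings per group and three biological replicates. From mean lengths, I will compute 100 × (L27 − L21)/L21 and divide each line's increase by wild type's. Absolute lengths go beside those ratios, because a line that starts tall can look deceptively unresponsive.

Finally, I will check the controls for my regime. After white-light transfer, pif4 should barely respond and phyB should keep about a third of the wild-type response. In continuous red, phyB should barely respond and pif4 should keep somewhat under half. Once the controls behave, I will shortlist the lines with consistently low responses that baseline height does not explain.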